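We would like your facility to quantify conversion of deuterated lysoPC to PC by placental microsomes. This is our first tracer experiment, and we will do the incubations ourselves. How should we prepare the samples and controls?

Send us quenched, frozen incubations, starting with a small pilot to establish the linear range by LC-MS/MS. Please confirm the tracer with us before ordering, since its label must survive conversion and be distinguishable from our internal standards. A shift of at least five mass units is helpful.

Prepare microsomes from fresh placenta, rinsed well of blood, and store aliquots at −80 °C. For acyltransferase activity, start with 10 µg protein, 25 µM labelled lysoPC and 25 µM oleoyl-CoA in 100 µL Tris buffer, pH 7.4, at 37 °C. Avoid detergents. Try 0, 2, 5, 10 and 20 minutes at two protein concentrations, aiming for under 10% conversion.

Include a zero-time control quenched before adding tracer, boiled microsomes, a no-tracer sample for background, and one without acyl-CoA to reveal other routes to PC. For the main study, run triplicates, treating each placenta as one biological replicate.

If those other routes interest you, have us measure endogenous lysoPC first, then include a tracer dose near that level, correcting amounts for dilution by the unlabelled pool. A large excess may favour hydrolysis over transacylation to PC, though this is uncertain in placenta, so compare doses.

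Stop each reaction with 375 µL chloroform/methanol (1:2) in glass with a PTFE-lined cap, then add the agreed PC and lysoPC internal standards to correct for extraction losses. Flush with nitrogen, freeze and ship on dry ice.

Include a sample list with protein amounts and times, plus some tracer stock so that we can check it for labelled PC.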